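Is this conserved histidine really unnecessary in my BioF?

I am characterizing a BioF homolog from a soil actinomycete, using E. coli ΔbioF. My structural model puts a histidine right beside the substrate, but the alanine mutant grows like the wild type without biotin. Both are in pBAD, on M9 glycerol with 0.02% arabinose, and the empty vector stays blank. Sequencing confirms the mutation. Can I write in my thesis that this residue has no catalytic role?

Best answer: Not yet. Repeat the streaks without arabinose. You are making around fifty times the basal amount of enzyme to satisfy a need of a few hundred biotin molecules per cell. A nearly dead protein might manage that.

Use M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids, antibiotic and 0.1 U/mL avidin. Run an induced plate alongside, plus one with biotin and no avidin, and keep both controls throughout. Trust the uninduced plate if the wild type grows well and the vector stays blank. If your wild type requires arabinose, find the lowest dose that suffices.

A mutant that needs induction when the wild type does not is badly impaired, which fits a catalytic role. If both still grow equally, lower expression with glucose, rechecking the wild type, before dismissing the histidine.

The evidence I know for this masking is limited and concerns an esterase, so your plates will have to settle it for BioF. Follow up with stability checks and a dilution series of both purified proteins, since poor folding looks the same on agar.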